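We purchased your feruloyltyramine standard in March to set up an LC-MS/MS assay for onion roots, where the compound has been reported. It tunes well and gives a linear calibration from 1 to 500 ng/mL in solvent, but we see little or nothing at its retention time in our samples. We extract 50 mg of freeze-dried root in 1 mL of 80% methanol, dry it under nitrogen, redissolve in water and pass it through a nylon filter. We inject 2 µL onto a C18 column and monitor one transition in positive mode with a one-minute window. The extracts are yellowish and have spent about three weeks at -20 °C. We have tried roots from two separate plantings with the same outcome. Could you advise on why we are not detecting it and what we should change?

The most likely cause is loss during your final preparation steps. Feruloyltyramine dissolves poorly in water, and nylon binds phenolics strongly, particularly from aqueous solution. We suggest redissolving in 100 µL of methanol, vortexing well, adding 100 µL of water and centrifuging for 10 minutes at about 15,000 g instead of filtering. If you must filter, use hydrophilic PTFE and check recovery.

To confirm this, take a 100 ng/mL standard through your current drying, redissolving and filtering steps, measuring before and after the filter. Also spike a finished root extract to 100 ng/mL. A low processed standard indicates preparation loss, while a weak spike in the extract indicates ion suppression, which five- to tenfold dilution or C18 solid-phase extraction should reduce.

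Run these without the one-minute window, monitoring m/z 314.1 to 177.1 and 314.1 to 121.1. This will reveal a retention shift or the cis isomer, which forms in light and can elute separately. Three weeks at -20 °C is unlikely to be the problem, but use fresh extracts and amber vials.

If a spike added before extraction recovers well and unspiked roots remain blank, your roots probably contain very little free compound. It is often induced by stress and can become bound to cell walls, so try wounded or fungus-colonised roots as a likely positive control.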